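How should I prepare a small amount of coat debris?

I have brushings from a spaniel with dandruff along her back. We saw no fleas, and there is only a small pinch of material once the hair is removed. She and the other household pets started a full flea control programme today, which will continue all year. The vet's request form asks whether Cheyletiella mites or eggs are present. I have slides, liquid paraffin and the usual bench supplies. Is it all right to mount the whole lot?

Best answer: Most people would put all of it in liquid paraffin and search it under the microscope, and that is the right choice here.

Holding material back matters when a trace of flea dirt would change treatment. One or two fragments are easily missed in oil, so in that situation you test half on wet blotting paper for reddish halos and count a positive from either half. Your request is for mites, however, and flea control is already settled. Paper cannot identify mites or their eggs, and using it would take away half of a small sample.

Proceed in the ordinary way:

1. Look over the hair you removed and keep any strands with attached specks, because Cheyletiella eggs can be fastened to hairs.
2. Place a drop or two of liquid paraffin on a clean slide and transfer all the debris, along with those strands.
3. Tease apart any clumps and add a coverslip. Use a second slide if the layer is too thick to see through.
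4. Set the microscope to ×40 total magnification, with moderate illumination and the condenser lowered for contrast.
5. Start at one corner and work across in overlapping rows until you have covered the entire preparation.
6. Examine anything suspicious at ×100. Adult Cheyletiella have eight legs and prominent hooks on their palps.
7. Report mites and eggs as seen or not detected, and mention that the sample was small.

A negative slide does not exclude mites, since they can be sparse. If the vet still suspects them, brush the dog again, particularly over the scaly area, and examine the new material too. You can note any flea dirt you happen to see, but there is no reason to spend part of this sample looking for it.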